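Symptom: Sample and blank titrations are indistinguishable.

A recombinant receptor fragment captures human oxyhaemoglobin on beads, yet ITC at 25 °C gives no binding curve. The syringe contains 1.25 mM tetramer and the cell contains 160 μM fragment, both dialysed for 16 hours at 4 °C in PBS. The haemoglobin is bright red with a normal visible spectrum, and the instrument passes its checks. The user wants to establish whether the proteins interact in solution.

Replace both samples and dialyse the replacements against PBS containing fresh 1 mM β-mercaptoethanol (70 μL neat per litre). Above roughly 1 mM tetramer, overnight dialysis in plain buffer can produce a false negative even at 4 °C. Oxidants released by oxyhaemoglobin probably damage interface residues, which the haem spectrum cannot reveal. Late addition of reductant may not restore them. Bead assays can still work because they use dilute haemoglobin.

Repeat the measurement, subtracting a full titration of haemoglobin into dialysate to remove the heat of tetramer dissociation.

If the fragment relies on disulphides, skip the reductant and dialysis. Gel-filter fresh proteins into identical buffer, immediately titrate 600–800 μM fragment into 20–40 μM haemoglobin, and subtract the fragment's dilution heat.

This remedy has a narrow evidence base, and the oxidation is inferred. To verify the diagnosis, check that a known binder recognises the new haemoglobin but fails with the old.

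If properly handled samples still match the blank, change the temperature, then seek confirmation by NMR or another pull-down.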